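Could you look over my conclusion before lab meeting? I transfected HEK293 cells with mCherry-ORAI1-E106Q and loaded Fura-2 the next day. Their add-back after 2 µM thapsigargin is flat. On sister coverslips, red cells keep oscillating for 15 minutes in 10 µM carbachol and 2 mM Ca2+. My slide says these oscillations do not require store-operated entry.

Hold that slide until you have seen zero entry in the carbachol assay itself. E106Q inhibits HEK293 oscillations only partly, whereas removing all three ORAIs leaves a few spikes at most. Influx too small for Fura-2 probably explains the gap, although it has not been measured directly.

1. Run vector, E106Q and triple-knockout cells together in your present buffer, confirming that most controls oscillate. Vector cells in 5 µM Gd3+ can replace the knockout.
2. Apply 5 µM Gd3+ to oscillating red cells. This matters most, because silencing them would point to residual entry.
3. End with thapsigargin so that spiking and maximal entry come from the same cells.
4. Tabulate oscillating, plateau and nonresponding fractions for each coverslip, plus frequency among oscillators. Lost plateaus can inflate the oscillating fraction.
5. If spikes die away, repeat with 1 mM Gd3+, which traps Ca2+ inside. Their return shows that store cycling is intact.

At matched expression, E106A should inhibit more strongly, but it needs the same controls.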